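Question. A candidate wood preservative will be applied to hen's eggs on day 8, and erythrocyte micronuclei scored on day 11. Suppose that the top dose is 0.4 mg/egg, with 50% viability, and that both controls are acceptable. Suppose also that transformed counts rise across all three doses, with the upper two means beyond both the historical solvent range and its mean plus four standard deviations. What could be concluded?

Model answer. Poor survival confines this experiment to small doses. Such a restriction can conceal an effect if subjects die before receiving enough to show it. In this assay, strong toxicity below 1 mg/egg with no increase in micronuclei therefore calls for a retest with one day-9 application.

Concealment, however, requires that the tolerated doses be ineffective, and here they produce a response. The increase passes the statistical threshold, lies outside the historical range and depends on dose, while viability remains above the required 40%. Many genotoxins are detected at such low doses on day 8. The preservative should be reported as positive in this test, with no retest.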